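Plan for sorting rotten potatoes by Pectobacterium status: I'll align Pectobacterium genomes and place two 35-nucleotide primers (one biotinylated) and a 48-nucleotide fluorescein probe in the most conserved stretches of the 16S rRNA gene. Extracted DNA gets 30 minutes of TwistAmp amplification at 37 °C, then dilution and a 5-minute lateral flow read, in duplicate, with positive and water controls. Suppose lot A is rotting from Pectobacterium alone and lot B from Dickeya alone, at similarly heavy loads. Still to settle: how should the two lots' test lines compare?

TwistAmp uses recombinase polymerase amplification, in which a recombinase inserts primers into matching duplex DNA and a strand-displacing polymerase extends them. The probe is cleaved and extended on the product, giving molecules that carry both fluorescein and biotin, which form the test line. Specificity depends on the primers and probe failing to recognise other templates. With oligonucleotides this long at 37 °C, several scattered mismatches are usually tolerated.

Aligning only Pectobacterium genomes shows what the genus shares, but says nothing about what is unique to it. The most conserved stretches of 16S are also the ones most likely to be shared with other bacteria. Dickeya is a close relative, with a 16S sequence roughly 95% or more identical overall, and the differences lie mainly in the variable regions that this design avoids. Its primer and probe sites should therefore be identical or nearly so.

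Both lots should give clear positive test lines of similar strength. Each organism carries several copies of the gene, the loads are heavy, and 30 minutes should take both reactions to a plateau, hiding any modest difference in efficiency. Lot B would be wrongly classed as containing Pectobacterium. Duplicates would agree, the positive control would work and the water would stay blank, so none of these would expose the error.

The target needs changing before oligonucleotides are ordered. Compare Pectobacterium genomes against Dickeya, other potato-associated bacteria and potato itself, and choose a sequence present throughout Pectobacterium but absent or strongly divergent in the rest. Then test several Pectobacterium species alongside Dickeya DNA at heavy-rot concentrations, other common tuber bacteria and healthy tuber extract. The strips can be used to sort lots once Pectobacterium is reliably positive and those comparison samples stay negative.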